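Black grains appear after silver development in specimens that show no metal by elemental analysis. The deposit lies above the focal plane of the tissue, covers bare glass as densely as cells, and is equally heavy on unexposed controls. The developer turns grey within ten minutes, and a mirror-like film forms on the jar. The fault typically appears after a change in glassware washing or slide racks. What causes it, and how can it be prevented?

The developer is self-nucleating, almost certainly because of contaminated glassware or racks. Traces of metal, old silver or detergent seed silver reduction in the solution, and the particles settle on everything. The grains are an artefact, so affected runs need repeating.

Suspect the racks first if they are metal or have metal handles, since even stainless steel can trigger this. Use plastic or glass racks and plastic forceps. Next is residue on the jars, especially old silver, which ordinary washing leaves behind. Soak them overnight in 10% nitric acid, rinse thoroughly in ultrapure water, and keep them out of the communal dishwasher. Retire scratched jars, and never let acid meet ammoniacal silver waste without following your local disposal procedure.

Less likely are chloride from tap water rinses or saline carryover, and a developer made unstable by heat, light or too little protective colloid. Rinse slides well in ultrapure water, add the silver immediately before use, and develop in the dark at about 26 °C. For a Danscher developer, check that the pH is about 3.5 to 3.8 and that 50% gum arabic stock makes up 60% of the volume.

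To find the culprit, split one fresh batch between a new polypropylene tube, the usual jar, and a new plastic container holding the rack. Leave them in the dark without slides for an hour. Whichever greys early identifies the source. If all three do, replace the water first, then the gum arabic, hydroquinone and silver salt. If none does, test the slides and their rinses. Disposable plastic slide mailers will keep you working meanwhile.

For extra protection, dip slides in 0.5% gelatine and dry them before development. Washing afterwards in water at 40 °C removes the coat along with any surface precipitate. Finish with 5% sodium thiosulfate for ten minutes, and return to real specimens once a blank slide and negative tissue stay clean beside a stained positive control.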